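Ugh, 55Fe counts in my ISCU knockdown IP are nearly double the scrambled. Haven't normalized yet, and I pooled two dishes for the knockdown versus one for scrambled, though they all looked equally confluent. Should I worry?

Probably not. Two dishes against one would give you about twice the counts from input alone, so your result fits with roughly equal labeling per dish. Equal confluence doesn't correct for the pooling.

Subtract the background, using an IgG or untagged control if you have one, then divide by the protein that went into each IP. Also blot a saved portion of each eluate and express the counts per amount of recovered bait, since Fe-S proteins often become unstable without their cluster. If you already matched the lysates for protein before adding beads, the pooling is accounted for and the difference needs another look.

If the normalized counts haven't fallen, check ISCU by blot and measure aconitase activity, because the knockdown may be insufficient. Even a good knockdown can give flat or higher counts with a large mitochondrial complex, as ISCU-depleted cells import extra iron that may come down with the beads. This varies between labs, so check whether lysate 55Fe per milligram and control IP counts rise with knockdown. If they do, subtraction may not correct it, and I'd deplete the cluster-ligating subunits instead.

Next time, load equal protein in equal volumes onto the same amount of beads, and keep about 5% of the input and 10% of the eluate for those checks.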